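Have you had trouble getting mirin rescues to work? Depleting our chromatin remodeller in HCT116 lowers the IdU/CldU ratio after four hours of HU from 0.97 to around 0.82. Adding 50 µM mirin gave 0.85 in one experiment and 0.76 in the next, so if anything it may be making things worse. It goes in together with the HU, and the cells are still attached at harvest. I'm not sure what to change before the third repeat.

Mirin rescues can be temperamental, but your likeliest problem is the small window. The whole effect is 0.15 and your mirin repeats differ by 0.09, so these data show no clear rescue and no convincing worsening.

For the next run, widen the window with five to six hours of fresh 4 mM HU. Use a fresh mirin aliquot at 50 µM, starting about 30 minutes before HU, with matched DMSO. That overlaps your IdU pulse, so include mirin without HU to catch effects on elongation, plus control cells with both drugs. I wouldn't raise the dose, since attached cells can still be stressed. Score about 200 fibres per sample blind, and treat this as the first repeat of a new series.

The most useful addition is BRCA2 depletion with and without mirin. If that is rescued and your remodeller isn't, another nuclease is probably responsible, so try siRNA against DNA2, then EXO1. If neither is rescued, switch to MRE11 siRNA or PFM39. If the control works but your window stays small, try the rescue with and without S1 nuclease digestion before spreading. Degradation of just one nascent strand can stay hidden until S1 removes its labelled partner.

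The cell line matters here too. HCT116 carries an MRE11 splicing mutation associated with its mismatch repair defect and has low MRN levels, so there may be little MRE11-dependent degradation to inhibit. Blot for MRE11 beside U2OS, and move the experiment there if the BRCA2 control won't rescue.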